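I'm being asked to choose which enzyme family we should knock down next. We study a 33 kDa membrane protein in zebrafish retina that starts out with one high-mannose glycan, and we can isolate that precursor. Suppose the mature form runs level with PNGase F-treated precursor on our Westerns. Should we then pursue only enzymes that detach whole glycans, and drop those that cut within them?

That choice depends on whether the mature protein has no sugar or a small remnant. An enzyme that cuts within the glycan could leave one GlcNAc, and I don't yet know whether our gel would show it. I could discard the right family on the strength of a match.

I can make a one-sugar reference with Endo H. Its product can run slightly above the PNGase F product, but the evidence is thin and comes from fly Rh1. Our fish protein may or may not separate, so testing that comes first.

I'll denature the precursor, split it and digest to completion with each enzyme separately. Nonionic detergent has to go in before PNGase F because SDS inhibits it. After matching the final buffers and stopping the reactions, I'll run four adjacent lanes in duplicate: untreated, Endo H, PNGase F and the two digests mixed. The mixture matters most, since a reproducible doublet within one lane can't be blamed on lanes running unevenly.

If I get one band, the original match doesn't choose between the families. I'd try for better separation or go to mass spectrometry.

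If I get two, I'll run the mature protein beside both references and also treat it with each enzyme. Matching the lower band and shifting with neither would be consistent with no N-glycan, though it wouldn't be chemical proof. Matching the upper band would keep a remnant in play.

Even then, I can't simply equate height with sugar. The GlcNAc is the likely source of such a gap, but PNGase F turns asparagine into aspartate, and that charge could cause some or all of it. Comparing glutamine and aspartate substitutions at the site would help distinguish the two.

A knockdown project is a large commitment. I'll keep both families on the list until mass spectrometry confirms what is at that site.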